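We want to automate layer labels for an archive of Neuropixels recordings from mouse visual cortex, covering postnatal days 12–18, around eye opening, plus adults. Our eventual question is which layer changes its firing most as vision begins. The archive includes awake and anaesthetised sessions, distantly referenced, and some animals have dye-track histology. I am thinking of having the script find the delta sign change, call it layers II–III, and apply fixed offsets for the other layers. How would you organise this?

Using one polarity rule for all ages is customary, but a moving landmark could masquerade as a developmental change in firing. In rat hindlimb cortex under urethane, delta reverses in layers II–III in adults (about 400 µm) and IV–V at days 14–16 (about 750–900 µm). Upper- and middle-layer excitation contributes little to the pups' waves, perhaps because middle-layer pathways are immature or perhaps because anaesthesia dampens them more. I would not assume either rat depth for mouse visual cortex, particularly awake.

Split the archive by age and state. For each group, choose two or three animals with histology and full cortical coverage. Locate the pia, measure down to the sign change of the dominant delta waves, and find its layer on the track after correcting for shrinkage.

Where crossings are faint, try the upper-layer gamma component (20–80 Hz filtering, then independent component analysis). It barely shifts between those rat ages, though you should check it against your mouse sections.

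Let the script label only groups whose landmark agrees consistently with anatomy, and leave the rest out of the layer comparison.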